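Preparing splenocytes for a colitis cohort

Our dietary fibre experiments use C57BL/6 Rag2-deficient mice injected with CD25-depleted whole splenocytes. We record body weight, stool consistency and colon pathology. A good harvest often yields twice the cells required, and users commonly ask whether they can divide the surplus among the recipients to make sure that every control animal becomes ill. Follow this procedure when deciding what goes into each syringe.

1. Give roughly 20 million splenocytes, and do not share out the surplus. Forty million can prevent disease despite identical proportions, because regulatory T cells are rebuilt after transfer.
2. Stain for CD4, CD25, Foxp3 and B220, multiply each fraction by the viable total, and adjust to about 3 million CD4+CD25− cells. Protection can arise when about 6 million conventional CD4 cells meet B cells (10 million suffice) and CD25−Foxp3+ cells (about 1% of CD4 cells suffices).
3. For larger T cell doses, purify CD4 cells, which still cause colitis at 6–10 million. Removing Foxp3+ cells by reporter sorting also works, but can kill recipients before four weeks.
4. Test any change alongside the standard dose, since the threshold is poorly mapped and may differ between facilities.
5. Bleed on days 14 and 28. A higher Foxp3+ share of CD4 cells suggests that regulation is returning.
6. Section colons around day 28 regardless of appearance. Protected mice may never reach endpoint, while mice gaining weight can still have severe colitis.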